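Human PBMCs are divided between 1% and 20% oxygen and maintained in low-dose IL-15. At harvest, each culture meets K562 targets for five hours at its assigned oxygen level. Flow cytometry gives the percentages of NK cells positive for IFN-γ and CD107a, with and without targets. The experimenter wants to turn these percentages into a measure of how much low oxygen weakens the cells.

Let H and N be the hypoxic and normoxic percentages after background subtraction, and let R = H/N.

Each percentage averages over generations: N = Σ fₖpₖ, where fₖ is the fraction that has divided k times and pₖ is its response. For IFN-γ, pₖ falls with division. Normoxic cells advance through generations while hypoxic cells barely do, so R can rise without H improving.

Therefore, measure suppression on day 3 and report H and N separately. By day 7, expect IFN-γ to reverse and CD107a to equalize, despite impaired killing. This explanation is tentative, especially for CD107a, so check it by comparing matched generations with a division dye.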